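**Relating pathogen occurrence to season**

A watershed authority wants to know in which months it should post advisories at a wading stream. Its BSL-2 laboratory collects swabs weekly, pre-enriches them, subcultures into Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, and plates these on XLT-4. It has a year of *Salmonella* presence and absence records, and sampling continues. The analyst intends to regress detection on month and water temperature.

The regression depends on what the zeros mean. Both broths can fail while the pre-enrichment holds culturable *Salmonella*, and poor recovery can last months. A fitted low season could therefore reflect culture failure.

Before setting advisory dates, collect a full year as follows:

1. Shake each swab in 100 mL buffered peptone water with 40 mg/L novobiocin at 42°C for 20–24 hours.
2. Inoculate and plate the broths as before, but also streak the pre-enrichment directly onto XLT-4 on transfer day.
3. Incubate plates at 37°C and read at 24 and 48 hours. Purify up to three suspect colonies and confirm by agglutination or PCR.
4. Code any confirmed isolate as a detection. Enter zero only when every route is negative.

Each month, divide the positives missed by both broths by all positives. Fit the model with and without those detections, and see whether the low season survives. Analyze the earlier records separately, because adding a route can create a false increase. The supporting evidence is narrow, so let local results establish the gain.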